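Dear student,

An electrode placed where slow brain waves reverse sign in an adult rat will still record positive waves in an anaesthetised two-week-old. The pup's cortical layers are about as thick, but a deep generator dominates until the middle layers mature. Its reversal lies far below where the adult map says.

I mention this because any rule learned on one group carries that group's workings inside it. Use it on another, and your forecast lands too close to home.

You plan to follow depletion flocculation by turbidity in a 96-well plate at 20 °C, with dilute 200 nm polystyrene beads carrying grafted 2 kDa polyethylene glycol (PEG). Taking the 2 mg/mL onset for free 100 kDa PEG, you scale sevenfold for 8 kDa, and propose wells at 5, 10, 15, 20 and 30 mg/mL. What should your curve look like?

I expect it to be flat. The long-chain onset is your adult map, and just as that electrode stops too shallow, your series stops too low. You could lose weeks looking for a fault in the beads or the reader.

Rats can't tell us by how much, but experience with this latex can. PEG of 2–8 kDa needs 40–50 times the mass concentration of 100 kDa, so onset should be near 80–100 mg/mL, some six times your estimate. Possibly the little coils work their way into the grafted layer. That is unproven, and the factor itself is only a rough guide. Please make a 300 mg/mL stock and fill your wells to 0, 40, 60, 80, 100, 125 and 150 mg/mL. Start reading promptly and inspect the well bottoms, because above onset the beads should separate and settle fast.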